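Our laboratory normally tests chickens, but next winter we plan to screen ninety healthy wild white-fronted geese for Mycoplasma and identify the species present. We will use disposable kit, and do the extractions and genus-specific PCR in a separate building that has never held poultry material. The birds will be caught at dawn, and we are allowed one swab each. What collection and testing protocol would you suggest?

Most people would fear contamination from your chicken work, but the separate building and disposable kit deal with that.

I would think harder about the move to a new host. A customary sampling site reflects where the organisms of the customary host live. Their relatives in another animal may settle somewhere quite different, and a PCR that recognises the whole genus still sees only what is on the swab.

Your staff will naturally reach for the throat or trachea, which serves well for M. synoviae in chickens. In geese, species such as M. anserisalpingitidis are associated with the cloaca and reproductive tract. Throat swabs would probably leave you with a few positives, hardly anything to identify, and a false impression that wild flocks are nearly free.

Write the cloaca into the protocol. Healthy wild geese commonly carry Mycoplasma there, perhaps three birds in four, though that figure is provisional for live birds. Gently insert a sterile synthetic swab 1–2 cm and rotate it on the cloacal wall, as faeces alone are not the target. Hold it cool in PCR-compatible medium and get it to −20 °C or below the same day.

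Screen with your genus-specific assay plus an internal amplification control. Test positives for M. anserisalpingitidis first, then M. anseris, M. anatis and M. cloacale. A sizeable minority may match none, so sequence the 16S product from those cloacal samples before anyone dismisses them as false.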